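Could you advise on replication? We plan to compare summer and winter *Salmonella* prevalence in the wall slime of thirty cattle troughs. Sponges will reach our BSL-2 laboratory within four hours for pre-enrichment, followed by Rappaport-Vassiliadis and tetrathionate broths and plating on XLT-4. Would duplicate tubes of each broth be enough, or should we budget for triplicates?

Before choosing a number, notice that every tube asks the cells to pass a similar test. Replication reduces chance misses, but a miss built into the method comes back each time. Geneticists meet this when mapping a protein's binding sites on DNA by antibody capture. A second survey tends to skip the same sites, possibly because other proteins obstruct access, and the omission starts to look confirmed.

For you, even six negative tubes might only mean that the cells cannot grow in selective broth. If that varies through the year, you could report a seasonal difference that belongs to the method.

In creek water, both broths can fail while the pre-enrichment still yields *Salmonella* on a direct plate, and broth recovery can sag for months. Stress is a possible reason. I can only suspect the same of trough slime, so spend the replicate money on finding out. Keep one tube of each broth and streak every pre-enrichment onto XLT-4 in both seasons. Incubate at 37°C, read at 24 and 48 hours, note overgrowth, and confirm suspects by PCR. Count positives from any route, then check whether your seasonal difference survives including those that both broths missed.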